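Dear student,

A marker is only known to be exclusive where somebody has looked. Elsewhere, it may select other populations too.

Regrowth from cultured retina is often measured with a stain for neurons. After a loss of blood supply, however, more support cells crawl out, and some take that stain, so the stained area can exaggerate regeneration.

Similarly, a mouse line for deleting genes in brown fat also acts in a few cells of the brain's choroid plexus. Testing only the likely organs misses them. In both cases, the label promises more than was checked.

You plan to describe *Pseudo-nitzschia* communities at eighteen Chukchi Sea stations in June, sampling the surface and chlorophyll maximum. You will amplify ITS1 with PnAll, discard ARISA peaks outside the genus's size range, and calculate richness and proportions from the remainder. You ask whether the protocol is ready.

It needs one change, because you too are trusting one identifier among neighbours that may share it. Your primers are the stain, and the support cells are *Fragilariopsis oceanica*, a common Arctic diatom that they amplify at 190 bp. Unlike the few brain cells, it can matter greatly: it adds a false species, and at a third of the signal it cuts every true proportion by a third.

Calibrate against sequenced products, then classify each peak at 1 bp resolution. Admit only confirmed *Pseudo-nitzschia* to richness and the denominator. Report 190 bp separately, leave unidentified peaks unassigned even to genus, and sequence the common ones.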